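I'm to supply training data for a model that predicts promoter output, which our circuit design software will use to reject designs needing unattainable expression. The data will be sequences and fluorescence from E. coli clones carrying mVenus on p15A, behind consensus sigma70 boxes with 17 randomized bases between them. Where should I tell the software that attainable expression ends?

Ordinarily I'd cap it at the brightest clone, but this design yields skewed clones, bright and dim alike, and held-out data would share that skew. I can't rely on weaker translation to prevent it. I'll clone promoterless and 15 bp spacer controls with matched DNA and competent cells, compare colony yields, and check motif frequencies by position against both controls and chance. If only my library is skewed, I'll mark the training set as selected and enter its maximum as a lower bound, so the software calls higher demands untested instead of impossible.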